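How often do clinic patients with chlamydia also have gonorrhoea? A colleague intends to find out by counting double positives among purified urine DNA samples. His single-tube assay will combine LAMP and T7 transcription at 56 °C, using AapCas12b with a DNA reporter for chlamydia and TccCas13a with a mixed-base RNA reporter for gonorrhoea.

Activated AapCas12b also cuts mixed-base RNA. If that produces a signal in his mixture, as it does in some labs but not others, chlamydia alone will be counted as coinfection. He should first run each target singly in the full mixture, against a blank. If chlamydia lights the RNA channel, and still does with Cas13a omitted, he should move gonorrhoea detection to HheCas13a and poly(U), which AapCas12b spares. That will serve provided HheCas13a gives a usable one-pot signal. He should start counting only when each target lights just its own channel.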